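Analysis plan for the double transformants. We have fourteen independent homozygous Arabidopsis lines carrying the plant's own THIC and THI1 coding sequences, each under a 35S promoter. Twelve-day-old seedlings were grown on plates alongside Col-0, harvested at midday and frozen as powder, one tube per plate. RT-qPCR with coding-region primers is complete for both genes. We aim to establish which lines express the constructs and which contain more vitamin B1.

No line will be excluded on the existing qPCR, which counts native and transgenic transcripts together. Both totals can stay near wild type while free thiamin rises more than tenfold, apparently because the native copies are turned down. Thiamin pyrophosphate (TPP) represses THIC through a riboswitch, but THI1 can fall without one.

Expression will be judged with primers targeting a transcribed region unique to each transgene. Col-0 must give no signal. Transgene signals will be calibrated to a weak, confirmed overexpressor and totals to Col-0, so neither can be subtracted from the other. Because native repression is an inference from limited evidence, we will test it with native-only untranslated-region primers.

From the same powder, we will quantify free thiamin, thiamin monophosphate and TPP by LC–MS/MS. Their molar sum, total B1, should match the thiamin in a phosphatase-treated half of the extract. Free thiamin and total B1 will be reported separately, since TPP normally dominates the total.

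We will suspect silencing only where transgene transcript is absent and metabolites resemble Col-0.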